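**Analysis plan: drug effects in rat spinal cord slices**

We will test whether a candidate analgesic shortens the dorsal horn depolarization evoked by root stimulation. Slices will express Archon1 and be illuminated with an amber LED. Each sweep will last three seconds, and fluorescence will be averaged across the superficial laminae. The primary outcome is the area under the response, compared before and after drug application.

The usual first choice would be a constant prestimulus baseline, because Archon1 is considered photostable. We will not use one, since stability in laser-lit cells does not predict drift in LED-lit tissue averages, which include background fluorescence. We anticipate dim recordings losing several percent per sweep, enough to overwhelm the response area.

Because that estimate rests on sparse brain-slice evidence, we will record matched unstimulated sweeps in every field and drug condition. We will report unfiltered loss as 100 × (F_start − F_end) / F_start, integrate (stimulated − unstimulated) / F_rest, and confirm that this correction flattens an independent unstimulated sweep.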